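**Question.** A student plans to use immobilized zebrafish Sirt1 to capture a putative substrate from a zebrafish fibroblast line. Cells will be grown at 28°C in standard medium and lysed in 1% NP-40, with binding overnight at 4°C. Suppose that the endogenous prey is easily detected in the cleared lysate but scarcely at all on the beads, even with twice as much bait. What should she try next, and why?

**Model answer.** The experiment relies on enzyme–substrate recognition, yet draws the substrate from a place where it is exposed to turnover. Since enzymes commonly release their products readily, a protein can be present in quantity without being in a bindable form.

Here the fibroblasts' sirtuins may have stripped off the acyl group that Sirt1 recognises, producing a false negative. More bait or stronger detergent would not replace it, and nor would an inhibitor in the lysis buffer. This remains a hypothesis for the fish proteins.

She should test it by inhibiting deacylation in living cells, so that modified prey accumulates. A reasonable first attempt is 10 mM nicotinamide for 24 hours, with matched vehicle controls. As those conditions come from mammalian cells, she should adjust them according to viability, prey abundance and prey acylation. She should probe for several acyl groups, since propionylation can rise while acetylation is barely visible. She should then repeat the pull-down with both lysates, including tag-only resin and adding no NAD⁺. The hypothesis predicts a higher bound-to-input ratio after pretreatment.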